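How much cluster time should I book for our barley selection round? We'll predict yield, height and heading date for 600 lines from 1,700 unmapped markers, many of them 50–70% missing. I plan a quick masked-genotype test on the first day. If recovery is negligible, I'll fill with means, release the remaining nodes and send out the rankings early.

Your schedule hangs on a test of individual values, although the deliverable blends thousands of them. Such tests can miss a benefit that emerges only in the blend, probably from many slight signals acting together. Each barley ranking uses all 1,700 markers, so your first-day rule could cancel the computing just when it would help selection most.

Book enough to compare trait predictions whatever the masking shows. Heavy missingness can push median R² toward zero, but it is also where imputation tends to outdo means most. Time one random forest pass at 100 trees per marker, and allow for ten passes. Add repeated cross-validation of imputed and mean-filled data on identical folds. If that won't fit, substitute expectation maximization, typically tens to hundreds of times faster. Release the nodes once you know which matrix best predicts each of the three traits, since the winner may differ.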